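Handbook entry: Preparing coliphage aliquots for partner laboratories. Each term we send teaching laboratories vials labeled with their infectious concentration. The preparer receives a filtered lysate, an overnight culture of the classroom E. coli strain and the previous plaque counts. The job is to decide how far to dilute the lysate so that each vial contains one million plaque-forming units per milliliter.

1. Titer the lysate in 0.3% agar (3 g per liter of broth), because customary 0.5–0.75% overlays can read severalfold low.
2. Do not swap in agarose. At the same low strength, it can lower counts and shrink plaques to half the width or less.
3. Also plate in 0.2% and 0.5% agar to confirm that counts level off with softening, because 0.3% is not established for every phage.
4. Divide the plateau titer by 10⁶ PFU/mL to obtain the fold dilution.
5. Send the overlay recipe with the vials, because different gels give different titers.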